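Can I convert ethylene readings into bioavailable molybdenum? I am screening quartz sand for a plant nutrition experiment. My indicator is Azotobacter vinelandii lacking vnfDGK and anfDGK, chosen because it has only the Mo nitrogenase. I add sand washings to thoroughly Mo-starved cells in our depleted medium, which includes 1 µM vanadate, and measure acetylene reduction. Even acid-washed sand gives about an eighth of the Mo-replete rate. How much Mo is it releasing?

Best answer: A direct conversion could report molybdenum that your sand never released. With vanadate and very little Mo, this mutant can make as much ethylene as its parent, a little under 2 nmol/min/mL at OD600 1. That is about an eighth of the Mo-replete rate. It accumulates NifDK and keeps its vanadium cofactor genes, so NifDK plausibly operates with FeV-co. Expect about 0.6% ethane too, which would not prove contamination by cells carrying alternative nitrogenases.

First, assay the same cells without sand washings, alongside cell-free blanks. If the cells are equally active without washings, you cannot credit the signal to the sand.

Next, measure cellular Mo by ICP-MS. Multiply pmol Mo per mL at OD600 1 by 0.2 to estimate the rate it supports. For example, 0.5 pmol explains only about 0.1 nmol/min/mL.

Finally, try vanadium-free medium with known Mo additions, and check the washings for vanadium. The evidence is thin, FeV-co insertion is inferred, and the response without vanadium is untested, so validate that version before ranking your sands.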